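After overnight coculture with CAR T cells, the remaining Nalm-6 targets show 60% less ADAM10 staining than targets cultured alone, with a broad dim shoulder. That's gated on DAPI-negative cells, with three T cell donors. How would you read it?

My first reading is that many of the remaining targets are in early apoptosis, which DAPI misses because their membranes are intact. Check your clone: 11G2 can almost stop staining apoptotic cells while ADAM10 is still active, probably because exposed phosphatidylserine draws its epitope too close to the membrane. That behaviour in T cells may extend to Nalm-6, so less staining needn't mean less protein. A broad dim shoulder fits a mixture of healthy and dying cells. Three donors make the effect reproducible, but don't yet show that viable survivors downregulate ADAM10.

The quickest test is to repeat with annexin V, ideally with a caspase-3/7 probe, and compare ADAM10 in targets negative for these and DAPI. If the shoulder disappears and the median returns to the control level, the dimming goes with death. Meanwhile, backgate the dim cells in your existing files. Lower forward scatter and higher side scatter would support apoptosis, particularly if the bright peak hasn't moved.

Next I'd check that the dim events really are Nalm-6. With a CD19 CAR, targets lose CD19 and T cells acquire it by trogocytosis, so identify targets by GFP or a CellTrace label, and exclude CD3-positive events and doublets. Also stain equal total cell numbers with saturating antibody, since T cells carry ADAM10 and compete for it, although that would tend to shift the whole peak.

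For the repeat, I'd sample at about 2, 6 and 18 hours, at effector-to-target ratios of 1:1 and 1:4, with counting beads. Include donor-matched untransduced T cells, plus Nalm-6 treated with 1 µM staurosporine for four to six hours to see whether apoptosis alone reproduces the shoulder. Before claiming that dying targets lose ADAM10, check by surface biotinylation and blotting of sorted, intact cells, or with an antibody to another epitope validated that way. A preserved signal supports masking, while a matching fall supports real loss.

If annexin-negative targets are still dim, real regulation or preferential survival of ADAM10-low cells becomes worth pursuing. Put coculture supernatant on fresh targets to test for a soluble signal, and compare surface with total staining to look for internalisation. Then sort and reculture the viable dim cells. Recovery within a few days would favour reversible regulation, while staying dim would favour selection.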